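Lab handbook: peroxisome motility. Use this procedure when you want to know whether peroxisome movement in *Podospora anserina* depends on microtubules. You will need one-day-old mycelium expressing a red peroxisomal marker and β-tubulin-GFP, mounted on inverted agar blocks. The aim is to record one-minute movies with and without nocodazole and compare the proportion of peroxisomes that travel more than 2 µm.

Standard doses can leave the tracks in place. Under these conditions, bundles outlast 175 µM nocodazole but are mostly gone soon after exposure to 350 µM.

1. Dissolve the drug at 30 mM in DMSO, and look for precipitate after dilution, because solubility at the top dose is unconfirmed.
2. Match the solvent in controls, about 1.2% for 350 µM, to check that it spares bundles and movement.
3. Test approximately 30, 100, 175 and 350 µM in your mount, because only the tubulin signal shows which doses fail. Examine surface and buried hyphae immediately and after 15 to 30 minutes.
4. Score only treated cells with diffuse GFP in place of bundles, since drug access may depend on depth. Note the number discarded.

Is 350 µM sure to work? No. The dose comparison rests on pictures that were not measured, and outcomes vary among laboratories, so do not skip step 3. Use the lowest concentration that clears your cells. If that is 350 µM, toxicity has not been ruled out, so wash the drug out of a parallel sample and check for recovery.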